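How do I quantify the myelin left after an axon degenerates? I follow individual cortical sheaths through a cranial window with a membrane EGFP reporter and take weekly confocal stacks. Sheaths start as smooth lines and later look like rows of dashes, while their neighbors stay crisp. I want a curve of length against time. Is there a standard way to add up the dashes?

Measure these sheaths with two-photon excitation, and include any faint membrane between the dashes. After axon loss, a sheath can survive for weeks as bright portions joined by thin bridges. Two-photon imaging can detect bridges where confocal shows apparent breaks, so adding up dashes probably exaggerates both loss and fragmentation. Your total would be short by the length of membrane you missed.

Crisp neighbors offer no protection, since only affected sheaths dim. Neither does normalizing to baseline or seeing the same gap every week.

1. Acquire every session by two-photon at 920 nm, or at 950 nm if you need to avoid exciting cerulean. A 20×, 1.0 NA water objective and 1.5 µm z-steps are suitable.
2. Before the main series, choose power, averaging and threshold on sheaths that have already lost their axons. The bridges must rise above background.
3. Pick sheaths running roughly parallel to the pia, save their baseline traces, and register later stacks using nearby structures.
4. Trace on projections of about eight slices. Wherever you see a break, raise the contrast and examine single slices.
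5. Treat connected dashes as one sheath. Take off only shortened ends and gaps with no signal for more than about 1.5 µm, a cutoff that is simply a convention.
6. Plot 100 × current length / baseline length.
7. If you have spectral confocal reflectance (SCoRe), assess compaction separately. Merge the 448, 488, 552 and 638 nm reflections and divide reflective length by EGFP length. Reflectance can drop within a day while the membrane stays.

The evidence here is qualitative and comes from separate microscopes, so the size of the error is unknown, and two-photon may itself overlook membrane. Test your setup by imaging degenerating and healthy sheaths in both modes during one session. A confocal deficit in only the degenerating group estimates the bias. Meanwhile, label your existing lengths as likely lower bounds.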